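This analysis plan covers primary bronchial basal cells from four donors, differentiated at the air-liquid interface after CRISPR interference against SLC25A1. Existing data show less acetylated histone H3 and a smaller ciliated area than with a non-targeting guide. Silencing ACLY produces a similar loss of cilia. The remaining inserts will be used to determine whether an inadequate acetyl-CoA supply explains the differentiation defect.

The primary comparison will be made within each donor, between SLC25A1-silenced cells given SLC13A5 plus citrate and those given SLC13A5 alone. Basal cells barely express this uptake transporter, so feeding citrate alone is an inadequate test. We will require a rise in intracellular citrate and anticipate partial recovery.

Ciliated area and FOXJ1 mRNA at three weeks will define rescue, with goblet counts to detect a general block. FOXJ1 promoter accessibility and H3K27 acetylation will be assessed on day 2. Wild-type and transport-dead R282H SLC25A1, matched for protein, will test the need for transport.

ACSS2 with acetate will not serve as the rescue, because it is likely to reduce ciliation further even though the enzyme increases total acetyl-CoA. We will analyze it separately, crossing enzyme, acetate and knockdown status and using two-sided tests. Baseline acetate will be measured because the medium may already be saturating.

Bypass failure, alongside citrate rescue and the ACLY phenotype, will support dependence on the citrate route. It will not prove separate pools, since ACSS2 overexpression may itself be harmful.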